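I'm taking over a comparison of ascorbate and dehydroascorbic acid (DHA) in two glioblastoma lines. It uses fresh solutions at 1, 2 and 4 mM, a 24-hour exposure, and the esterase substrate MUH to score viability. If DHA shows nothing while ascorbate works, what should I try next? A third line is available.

Before changing cells, I notice that the score depends on metabolism that is itself exposed to the compound. Such a score blends the effect I want with any effect on the reporting. Rapamycin poses this problem in immunology: it can lower T-cell responses even to ready-made peptide, so a weaker response needn't mean poorer antigen processing.

My intermediary is esterase. If DHA raised its activity per cell, which is untested, I could discard a responsive line as resistant.

In glioblastoma cells, MUH can indeed miss a DHA effect approaching 50% by sulforhodamine B (SRB) protein staining, while both register ascorbate. I'll therefore repeat with the same lines, on separate 24- and 48-hour plates, fixing each directly after MUH for SRB and counting parallel wells. If those two decline, I'll call DHA active, though claiming killing would take a dead-cell stain.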